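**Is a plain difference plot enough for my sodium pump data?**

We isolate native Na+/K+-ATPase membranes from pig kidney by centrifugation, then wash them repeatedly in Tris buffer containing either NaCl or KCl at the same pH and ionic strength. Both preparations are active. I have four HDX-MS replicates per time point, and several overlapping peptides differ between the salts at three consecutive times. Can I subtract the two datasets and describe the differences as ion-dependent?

**Best answer:** Yes. Extra controls become necessary when a purification additive follows the protein into labeling, as imidazole does from a diluted nickel eluate. It may alter one state more than the other and so fail to cancel. Your pump never went through a nickel elution, and the membranes were washed into their final buffers, so that concern does not arise.

Plot mean K+ uptake minus mean Na+ uptake for each peptide and time. Set significance limits from your replicates, and describe the consistent differences beyond them as ion-dependent.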